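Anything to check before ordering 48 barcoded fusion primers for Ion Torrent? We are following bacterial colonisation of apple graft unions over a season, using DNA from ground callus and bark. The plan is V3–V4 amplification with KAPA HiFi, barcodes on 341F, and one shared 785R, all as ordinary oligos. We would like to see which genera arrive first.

Change the shared reverse primer. Your pair also copies apple chloroplast and mitochondrial DNA, which can swamp the bacteria. That happens during PCR, whichever sequencer follows.

Align against both apple organelles and, if possible, finish the reverse primer on a base that bacteria share but chloroplast lacks. This alone can remove nearly all chloroplast reads. Crucially, ask for a phosphorothioate linkage joining the last two bases. Otherwise, expect KAPA HiFi to proofread away your mismatch and bring chloroplast back. Plain Taq also works because it cannot make that edit.

Screen the design against a 16S database, requiring a perfect match over the last five bases, and make sure you can spare what drops out, especially Cyanobacteria.

Reports are mixed, and nobody has explained why protection occasionally seems unnecessary. Run a few grafts with the old and new primers first, and count chloroplast, mitochondrial and bacterial reads. Scale up only when chloroplast is almost gone. Mitochondria will probably remain, so let your worst pilot bacterial fraction determine how many samples share a chip.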